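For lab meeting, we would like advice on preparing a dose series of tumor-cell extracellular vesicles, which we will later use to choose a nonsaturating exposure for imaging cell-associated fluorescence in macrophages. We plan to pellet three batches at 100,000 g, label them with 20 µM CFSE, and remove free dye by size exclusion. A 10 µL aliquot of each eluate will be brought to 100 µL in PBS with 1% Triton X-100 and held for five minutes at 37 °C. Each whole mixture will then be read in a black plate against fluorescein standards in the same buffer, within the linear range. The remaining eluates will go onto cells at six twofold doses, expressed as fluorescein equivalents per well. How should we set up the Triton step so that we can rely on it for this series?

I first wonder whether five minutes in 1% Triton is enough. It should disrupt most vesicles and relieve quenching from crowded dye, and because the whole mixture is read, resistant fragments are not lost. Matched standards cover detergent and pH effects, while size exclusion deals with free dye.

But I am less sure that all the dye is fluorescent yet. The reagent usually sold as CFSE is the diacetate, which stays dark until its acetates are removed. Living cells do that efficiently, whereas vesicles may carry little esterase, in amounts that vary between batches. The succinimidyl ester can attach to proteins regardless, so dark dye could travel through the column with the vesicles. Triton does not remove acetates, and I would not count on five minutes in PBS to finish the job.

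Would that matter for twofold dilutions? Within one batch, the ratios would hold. Across batches, a shared dark fraction would only rescale the axis, and nothing stated suggests that identically labeled preparations would differ greatly. If one did, its curve on the macrophages would shift, and those curves are what I will use to find the nonsaturating range.

What, then, does this reading have to deliver? I need a repeatable fluorescence scale for each eluate, and fluorescein equivalents give me that without claiming to count every dye molecule or vesicle. Nor am I relying on detergent to remove any signal. Label on a surviving vesicle or an aggregate remains in the well, and the cells receive eluate that has never met Triton.

I would therefore keep the step as planned, bringing 10 µL to 100 µL in PBS with 1% Triton, holding it for five minutes at 37 °C, and reading the whole mixture. With the usual buffer blank subtracted, I would convert the reading using the matched standards, multiply the concentration by ten for the dilution, and prepare the six twofold doses from the remaining eluate. I am confident that this is adequate for choosing an exposure.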